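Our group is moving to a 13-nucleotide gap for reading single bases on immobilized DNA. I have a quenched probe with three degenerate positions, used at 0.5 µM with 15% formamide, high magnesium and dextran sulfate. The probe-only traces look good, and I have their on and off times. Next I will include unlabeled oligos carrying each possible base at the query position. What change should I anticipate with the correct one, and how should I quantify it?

Those three degenerate positions mean that only one probe in 64 matches exactly, so many bound probes may be imperfectly paired. That might help a complementary oligo invade without a designed toehold, though the mechanism is unproven. Anticipate shorter on times along with fewer events. Treating the oligo purely as a plug for vacant gaps would miss the first effect.

Titrate the correct oligo and a singly mismatched one separately on a known target, from zero through 100–600 nM to a working level of 1.5 µM. Refit on times at each concentration C. With two components, use the population-weighted mean τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), then test 1/τ = 1/τ₀ + kC with k free. Track frequency independently, use faster frames to look for missed events, and close with a competitor-free movie to detect site loss. At the concentration with the best contrast, pick whichever of the four oligos yields the fewest localizations per molecule.

Support is strongest for a shorter gap, and other groups' findings vary, so confirm the trend. Constant on times would justify plain blocking.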